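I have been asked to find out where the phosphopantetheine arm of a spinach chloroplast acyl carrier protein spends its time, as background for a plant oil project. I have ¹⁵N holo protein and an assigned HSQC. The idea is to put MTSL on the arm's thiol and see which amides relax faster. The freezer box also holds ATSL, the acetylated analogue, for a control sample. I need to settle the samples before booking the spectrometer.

My subtraction only works if the arm visits the same places in both measurements. ATSL looks close enough, but a small change of head group can make a mobile arm stick in two long-lived states. The peaks I most need could double while the mass still shows one species. That evidence comes from one protein, but reduced MTSL differs from the radical by just one hydrogen, so I will make the labelled sample its own reference.

I will treat reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, remove free label by size exclusion and confirm the mass. All paramagnetic data must come first, including amide proton R₂ with delays starting near 0, 8, 16 and 24 ms.

Then I will add fivefold excess ascorbic acid from a 200 mM stock and wait two hours at 25 °C. DTT or TCEP would detach the label. After checking the pH and that bleached peaks have returned and stopped growing, I will remeasure. If an overlay with holo shows no doubling, I can calculate Γ₂ = R₂(paramagnetic) − R₂(reduced).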